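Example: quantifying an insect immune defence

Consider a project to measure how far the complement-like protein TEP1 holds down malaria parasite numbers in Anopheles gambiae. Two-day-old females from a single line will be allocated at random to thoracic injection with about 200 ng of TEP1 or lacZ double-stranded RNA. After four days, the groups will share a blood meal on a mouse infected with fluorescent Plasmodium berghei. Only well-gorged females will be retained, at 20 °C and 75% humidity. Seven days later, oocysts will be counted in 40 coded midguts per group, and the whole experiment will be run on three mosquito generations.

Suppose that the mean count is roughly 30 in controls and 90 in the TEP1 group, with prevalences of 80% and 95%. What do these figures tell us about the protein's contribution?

Let's start with what we count: fluorescent oocysts are parasites that crossed the midgut and survived to day seven. If TEP1 did nothing, we would expect about 30 in both groups, since they share a line, a mouse and rearing conditions.

Could the wound produce the difference? Injection can alter immunity, but the lacZ group receives the same wound and RNA dose, with the same four days to recover. That could shift both counts, but it gives us no reason for a threefold gap.

Could incomplete silencing hide the effect? This dose and interval normally deplete TEP1 well, and any remaining protein would keep killing parasites. It could make our estimate somewhat conservative, but it could not create the increase.

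We can therefore conclude that TEP1 substantially restricts P. berghei in this line. Silencing it triples the oocyst burden, implying that TEP1-dependent defence removes about two thirds of the parasites that would otherwise form oocysts, and possibly more if some protein remains. Prevalence rises by 15 percentage points, and if the means include uninfected midguts, the burden per infected female rises from about 38 to 95. The main effect here is on infection intensity.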